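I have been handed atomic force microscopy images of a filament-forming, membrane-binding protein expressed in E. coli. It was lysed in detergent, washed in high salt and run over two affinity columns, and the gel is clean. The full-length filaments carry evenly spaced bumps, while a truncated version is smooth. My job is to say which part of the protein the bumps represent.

Anything bound to a filament inherits the spacing of its binding sites and disappears when they are deleted. These bumps could therefore be the missing domain or bacterial lipid held by it. Limited imaging evidence suggests that lipid can survive such a purification, and the gel would miss it. I will extract both constructs and a buffer blank with chloroform and methanol, then look for phospholipids and residual detergent by mass spectrometry. I will favor protein if sensitive assays are negative and the bumps have a fixed, domain-sized volume.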